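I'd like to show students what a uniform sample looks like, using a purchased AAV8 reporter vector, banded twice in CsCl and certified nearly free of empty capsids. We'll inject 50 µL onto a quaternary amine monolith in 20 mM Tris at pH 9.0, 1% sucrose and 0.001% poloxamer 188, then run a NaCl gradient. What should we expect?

Most people would worry about empty capsids, but your certificate covers those. My concern is that uniformity will rest on one position in one separation, where unlike things that travel together get counted as one. In purified reactions, the protein LC3B attached to lipid can share a gel band with a soluble intermediate, so the band overstates attachment.

Your fellow travellers are full capsids that expose the negatively charged N-terminal region of their VP1 protein. They survive CsCl banding, are only slightly more deamidated, and appear less potent, on thin evidence. In your buffer, expect essentially one peak, which would exaggerate the sample's uniformity.

For AAV8, magnesium determines whether these particles separate. Put 10 mM MgCl₂ in both running buffers, since the customary 2 mM is unverified. Dilute the sample in magnesium-free starting buffer, run a linear gradient to about 250 mM NaCl, and have the students look for a second peak after the main one.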